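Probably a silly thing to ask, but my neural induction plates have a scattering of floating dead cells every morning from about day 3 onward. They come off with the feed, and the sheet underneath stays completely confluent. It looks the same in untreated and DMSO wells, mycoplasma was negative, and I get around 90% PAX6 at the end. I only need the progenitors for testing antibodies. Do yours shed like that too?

That sort of shedding is normal in neural induction, and I wouldn't change anything. The cells keep dividing in an already crowded sheet while adjusting to new signals, so some die and get pushed out, often from just about day 3. With an intact sheet, matching untreated and DMSO wells, a negative mycoplasma test and 90% PAX6, you have a good differentiation.

Carry on with daily feeds, adding warm medium gently down the wall of the well. If it's turning yellow overnight, give them about half as much again. It would only be worth investigating if holes started opening, the edges peeled back or your PAX6 percentage fell.

For antibody testing, rinse once or twice with PBS containing calcium and magnesium before fixing, because dead cells bind antibodies nonspecifically and leave bright specks. Fixing in 4% paraformaldehyde for 10 to 15 minutes suits most targets. If the sheet is too dense to judge localization, replate some with Accutase onto Matrigel-coated coverslips, with 10 µM Y-27632 overnight, and fix a day or two later. Include a secondary-only well and, for neural markers, undifferentiated cells as a negative control. Freezing a few vials of spare progenitors will save you another induction when the next antibody arrives.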